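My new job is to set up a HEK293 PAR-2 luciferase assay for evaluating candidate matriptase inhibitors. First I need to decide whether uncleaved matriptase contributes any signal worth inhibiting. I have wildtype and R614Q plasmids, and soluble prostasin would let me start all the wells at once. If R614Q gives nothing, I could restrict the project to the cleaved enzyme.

R614Q signals in HEK293 cells with coexpressed active, membrane-anchored prostasin and HAI-1, yet ignores soluble prostasin that stimulates wildtype. My shortcut would discard real zymogen activity.

I'll sacrifice the synchronized start and cotransfect in 24-well plates. Each well gets four plasmids at 100 ng each (full-length prostasin, matriptase, HAI-1 and PAR-2), with 50 ng of serum response element firefly reporter and 20 ng of Renilla. Keeping HAI-1 unchanged, I'll measure the modest induction against S805A matriptase, S238A prostasin and single-protease wells. The zymogen stays in my inhibitor project.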